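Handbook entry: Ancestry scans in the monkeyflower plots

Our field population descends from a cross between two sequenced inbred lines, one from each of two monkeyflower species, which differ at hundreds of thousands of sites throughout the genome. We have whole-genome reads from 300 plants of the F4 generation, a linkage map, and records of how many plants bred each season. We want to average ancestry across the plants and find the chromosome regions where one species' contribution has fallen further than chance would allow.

Use the standard scan with one ancestry caller.

1. Check the expected tract length, roughly 1/t Morgans after t generations. This matters because old, rare introgression leaves short tracts that callers miss, especially where recombination is high. Such maps may agree well only above several megabases, and some callers and thresholds can produce a false negative correlation with recombination. Our plants are F4s, so their tracts span tens of centimorgans and typically carry thousands of diagnostic sites. Detection is easy throughout the genome, and a comparison of several callers at each scale is unnecessary.

2. Keep sites where the founders are homozygous for different alleles. Remove repeats and sites with abnormal depth, because mismapped reads imitate ancestry switches.

3. Run the usual hidden Markov model with the linkage map. It pools neighboring sites, so an isolated read error has little effect. Plot a few plants to catch contamination or sample mix-ups.

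4. At each marker, calculate each plant's expected dosage from the focal species as P(one copy) + 2 × P(two copies). Sum the dosages and divide by twice the number of plants. This gives the ancestry frequency while allowing for uncertainty near breakpoints.

5. Simulate the cross 1,000 times without selection, using the linkage map, recorded breeding numbers and actual sample size. Save the largest absolute departure from 0.5 in each simulated genome, and use the 95th percentile as the threshold. This accounts for drift, sampling and testing many positions. Repeat with fewer breeders if seed output was very uneven, since that strengthens drift.

6. Report regions beyond the threshold as candidates for selection or transmission distortion. Give each as a broad interval, because the long tracts that make ancestry easy to call also make neighboring genes change frequency together.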